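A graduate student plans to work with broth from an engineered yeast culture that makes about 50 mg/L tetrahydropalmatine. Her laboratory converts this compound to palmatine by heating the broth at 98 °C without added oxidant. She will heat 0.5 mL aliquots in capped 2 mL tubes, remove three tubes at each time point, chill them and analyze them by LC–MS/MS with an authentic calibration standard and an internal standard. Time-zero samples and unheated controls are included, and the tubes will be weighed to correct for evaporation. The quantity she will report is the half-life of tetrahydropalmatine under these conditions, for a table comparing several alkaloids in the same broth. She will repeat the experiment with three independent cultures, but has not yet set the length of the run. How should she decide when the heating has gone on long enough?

A half-life describes the loss of starting material, so the stopping rule should follow the tetrahydropalmatine that remains. It is tempting to watch palmatine and stop when it levels off, but the conversion removes four hydrogens and can pass through intermediates or give side products. Palmatine may therefore lag behind the loss of its precursor or never account for all of it.

Could a capped tube run out of oxygen? At 50 mg/L and a molecular weight near 355, each aliquot holds about 70 nanomoles of the compound. The 1.5 mL of air above it holds about 13 micromoles of oxygen, roughly a hundred times what conversion requires. The alkaloid itself cannot exhaust that supply. Other broth components might consume some, but that belongs to the conditions she is comparing, and a serious shortage should appear as a slowing decay. Evaporation is covered by weighing, losses unrelated to heat by the unheated controls, and analytical variation by the internal standard.

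The remaining question is how much decline she needs to see. If she stops after a ten percent loss, the change may be little larger than measurement error, and the half-life will be an extrapolation. Heating until nothing is left adds points too low to quantify. Two to three half-lives, leaving between a quarter and an eighth, lets her observe the halfway point directly and see whether successive halvings take equal times. If they do, the logarithm of concentration falls in a straight line and one half-life describes the process. If they do not, the time to the first halving is the appropriate entry, labeled as such.

We can be fairly confident that her design is sound and the usual approach will work. She should run one pilot with sampling times that double, find when about an eighth of the tetrahydropalmatine remains, and use that duration for the three cultures, with six to eight time points spread across it. She can then fit each culture separately and report the mean half-life and its spread.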